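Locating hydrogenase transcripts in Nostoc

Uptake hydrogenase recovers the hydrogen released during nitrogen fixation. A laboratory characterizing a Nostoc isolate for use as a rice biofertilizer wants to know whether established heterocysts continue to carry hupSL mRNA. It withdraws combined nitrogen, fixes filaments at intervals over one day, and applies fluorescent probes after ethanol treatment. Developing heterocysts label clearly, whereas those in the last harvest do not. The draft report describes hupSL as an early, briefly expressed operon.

The series ends too soon to support that description. In Anabaena, ethanol-treated heterocysts can pass through a temporary period of undetectability, roughly a day after nitrogen withdrawal, and label again by about two days. The envelope is thought to be tightest when newly made. Nostoc builds the same kind of envelope, but neither the timing nor the recovery is assured in another organism. Both should be mapped as follows.

1. Extend the experiment past the blank harvest. Collect during differentiation at 8–20 hours, near 24 hours, at several intermediate times, and near 48 hours. Continue longer if the isolate develops slowly. This matters most, since no analysis can recover a stage that was never collected.

2. Cover at least 1,000 bases of the transcript, if possible, with 40–48 TAMRA-labeled probes, each 20 nucleotides long. The approach works best for abundant messages.

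3. Fix with formaldehyde. Hold the filaments in 70% ethanol for an hour at room temperature, move them to 4°C for 3–5 hours, and return them to room temperature for an hour.

4. Illuminate at 561 nm, recording probe light at 565–580 nm, pigment at 660–700 nm, and a brightfield image.

5. Assign stages before viewing the probe signal. Reduced pigment marks a proheterocyst, and an additional thick envelope marks a mature cell. A late positive with both features counts as mature, even though similar cells were dark the previous day.

6. Tabulate the proportion labeled by stage and time, using unprobed heterocysts of the same stage as background. Intensities are only semiquantitative, and vegetative pigment corrections do not apply.

7. Test dark stages with a ribosomal RNA probe and measure hupSL in extracted RNA. Where genetics permits, confirm specificity with a deletion of the probed region.

Specific labeling of mature cells would overturn the claim that the transcript is confined to early development. It would not show that every established heterocyst carries it, because the accessible cells may be an older minority.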